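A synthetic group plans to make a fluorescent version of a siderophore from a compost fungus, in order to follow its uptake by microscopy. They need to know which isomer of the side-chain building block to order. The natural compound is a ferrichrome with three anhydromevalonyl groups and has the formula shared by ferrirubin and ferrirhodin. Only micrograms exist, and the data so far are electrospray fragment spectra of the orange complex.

A fragment spectrum records which decomposition routes compete best in an activated ion. With iron bound, both isomers follow similar routes, so the existing spectra cannot guide the order. In the protonated free ligands, geometry changes which route wins. That is an observation on few compounds, without a known mechanism, but the rest follows by arithmetic.

Replacing iron with three hydrogens subtracts 52.91 Da, giving m/z 958.473. The trans ligand readily ejects an internal hydroxyornithine and keeps its three acyl groups, so a strong peak falls at 958.473 − 130.074 = 828.399. The cis ligand chiefly releases acyl groups, so its peaks fall at 958.473 − 112.052n, for n = 1 to 3. Its minor additional water loss totals 112.052 + 18.011 = 130.063 Da, just 0.011 Da from the trans marker, which calls for resolving power near 100,000.

Therefore, demetalate an aliquot with excess 8-hydroxyquinoline at 60 °C for 30 minutes. After five chloroform washes and C18 desalting, fragment 958.47 at several ion-trap energies around 35%. Order the isomer whose pattern appears, or consult standards if neither prevails.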